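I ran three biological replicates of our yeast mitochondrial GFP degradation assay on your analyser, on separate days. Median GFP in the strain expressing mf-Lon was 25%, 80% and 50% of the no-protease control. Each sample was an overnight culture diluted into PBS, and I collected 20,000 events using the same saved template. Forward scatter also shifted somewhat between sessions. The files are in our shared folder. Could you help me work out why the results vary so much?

My best bet is that the overnight cultures differed in how far they had exhausted their adenine. In ade2 strains such as W303, mf-Lon degradation starts only once adenine runs low and growth slows, even with constitutive expression. Growth stage also changes cell size, which could explain the scatter shift. I haven't examined the files, but 20,000 events is plenty.

I would check these in order:

1. Culture state is implicated if scatter differs between strains within a session, or tracks culture age. Check the genotype and each day's medium, since rich medium or extra adenine can block degradation. For ade2 cells, grow to OD600 1.2 to 1.5 in synthetic medium with 50 mg/L adenine, wash, resuspend at OD600 3 with 1% glucose and 0 to 2 mg/L adenine, and harvest after 4 hours.
2. Loss of protease expression would show as a bright subpopulation overlapping the control, which can move the median sharply. Use fresh colonies and maintain selection for any plasmids.
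3. The saved gates may have captured different populations as scatter shifted. Regate singlets for each day and check fluorescence against time for unstable flow. A simple gain change should largely cancel in your ratio, and the bead QC records will reveal drift.

The quickest test is to overlay each day's GFP histograms: two peaks suggest expression loss, while one shifting peak favours culture state.

Next time, run three independent colonies per strain together, and subtract the median of a GFP-negative strain before calculating ratios. If matched cultures still vary, blot for mf-Lon and GFP.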